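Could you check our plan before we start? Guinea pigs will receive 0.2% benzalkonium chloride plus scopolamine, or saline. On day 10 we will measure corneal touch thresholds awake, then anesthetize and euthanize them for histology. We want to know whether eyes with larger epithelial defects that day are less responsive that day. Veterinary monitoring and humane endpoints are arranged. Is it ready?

Anesthesia would suppress blinking, but your touch tests come before it.

You are taking a single early reading during a prolonged exposure, which misleads when the response later changes and the reading is made to represent the later state. In this model, numbness around day 10, probably from acute injury, gives way to hypersensitivity by day 21 despite continued dosing. An analgesic study therefore needs its baseline at about day 21, with induction maintained afterward.

Your question, however, concerns day 10 itself. Your animals may well be numb, and might have become hypersensitive later, but that cannot change how defects and thresholds relate on the day you sample. Run it as written, and collect on day 10.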